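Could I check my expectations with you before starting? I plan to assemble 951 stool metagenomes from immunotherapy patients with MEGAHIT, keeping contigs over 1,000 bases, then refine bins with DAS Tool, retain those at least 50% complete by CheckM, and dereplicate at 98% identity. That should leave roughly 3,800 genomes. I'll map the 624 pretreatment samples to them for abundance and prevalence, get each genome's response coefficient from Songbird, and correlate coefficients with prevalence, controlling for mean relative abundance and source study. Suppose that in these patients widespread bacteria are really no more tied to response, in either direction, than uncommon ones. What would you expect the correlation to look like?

Songbird estimates log-fold changes between responders and nonresponders relative to other genomes, while prevalence just counts the samples in which a genome is detected. So a correlation needs something that pushes widespread genomes towards one response group.

I wonder whether uneven completeness could do that. A half-complete genome recruits roughly half the reads it should, so it will be missed more often and look less prevalent. But you map everyone to the same reference, so that loss applies to responders and nonresponders alike and largely cancels in the fold change. Fewer reads make the coefficient noisier without favouring either sign. To create a trend, the missing sequence would have to be preferentially carried by one group's strains, in the same direction across many genomes, and nothing here suggests that.

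I'd expect a partial correlation close to zero, then. The plot should be a flat cloud, probably funnel-shaped, with rare genomes scattering widely in both directions and widespread ones sitting nearer the same centre line.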